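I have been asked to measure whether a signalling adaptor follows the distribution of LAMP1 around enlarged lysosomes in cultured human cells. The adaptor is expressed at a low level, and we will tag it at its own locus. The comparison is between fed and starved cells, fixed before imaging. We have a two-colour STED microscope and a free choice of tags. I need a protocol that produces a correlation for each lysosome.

The adaptor's low abundance is what should shape this protocol. In the yeast Hansenula polymorpha, HaloTag gives clear STED rings on the peroxisomal marker Pex3, yet only a weak, sparse signal on the scarce receptor Atg30. That is enough to locate Atg30, but tracing intensity around a membrane demands more. If my adaptor behaves similarly, independent noise will pull r towards zero, and a change in its amount during starvation could pass for a change in colocalisation.

I will therefore try a different imaging mode for each protein.

1. I will fuse HaloTag to LAMP1, label it with silicon rhodamine and image it by STED.
2. I will fuse GFP to the adaptor and record it simultaneously in confocal mode.
3. For each round lysosome, I will fit a circle to the STED ring.
4. I will sample both channels along that circle, using a band twice as wide for GFP to accommodate its lower resolution.
5. I will smooth the profiles with a moving average and calculate Pearson's r per lysosome.
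6. I will present each r with the adaptor's intensity and describe it as co-distribution at confocal resolution.

Is this sure to work? No. I can rely on the Atg30 behaviour in that yeast, and on the fact that independent noise weakens a correlation. It is not established that the arrangement carries over to a human adaptor or gives more accurate values than dual STED, so here it is only worth a try.

If we also want STED profiles of the adaptor, I will first image the same fixed cells twice in whichever condition has less of it, then compare the profiles around each ring. Any that do not repeat are too noisy to correlate. I am starting the pilot with LAMP1-Halo and the GFP-tagged adaptor.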